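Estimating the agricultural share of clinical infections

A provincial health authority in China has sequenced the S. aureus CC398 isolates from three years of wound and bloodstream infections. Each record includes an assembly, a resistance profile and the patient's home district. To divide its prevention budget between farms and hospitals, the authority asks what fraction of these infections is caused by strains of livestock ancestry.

The numerator must include two lineages. The familiar three-SNP assay detects classic livestock CC398, but labels China's regional animal-adapted clade as human. An estimate based on that assay can therefore be too low, however many patients are sampled.

The essential addition is a set of Chinese animal genomes, both methicillin-susceptible and resistant. Analyse them with the clinical isolates, farm worker genomes and international references in a core-genome phylogeny masked for recombination. Use the SNPs to locate the classic clade, and count its patient isolates as C.

Next, identify the supported clade of animal isolates bearing human SNPs. Its members should lack a complete immune evasion cluster (scn, chp, sak). Carriage of tet(L) strengthens the identification, whereas tet(M) is typical of the classic clade. No single gene is decisive. Count the patient isolates in this regional clade as R.

For N patient isolates, the livestock fraction is (C + R)/N. If U remain unresolved, also report (C + R + U)/N to show how much they could matter. These fractions describe ancestry. Attributing infections to animal contact requires exposure histories.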